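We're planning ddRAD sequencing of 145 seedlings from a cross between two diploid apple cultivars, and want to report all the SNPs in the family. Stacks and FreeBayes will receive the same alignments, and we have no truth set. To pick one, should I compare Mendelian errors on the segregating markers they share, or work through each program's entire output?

Best answer: Aligner differences often muddy these comparisons, but you're using identical alignments. The issue is that any mismatch can add an item to your report, while the shared set leaves out places where nothing really differs. Such places are so common that rare slips there can rival the true discoveries. Think of daily brain imaging, where a synaptic spot that merely shifts gets logged as a loss and a gain, inflating turnover.

In your data, a false heterozygote would similarly promote an invariant site to a SNP, overstating the family's variation.

Use the entire outputs. In cassava, limited evidence indicates that Tassel 3 at GQ ≥99 can give about thirty times more spurious SNPs than GATK at GQ ≥20, unnoticed at shared markers. For your programs in apple, a gap is only a suspicion. To settle it, class sites with heterozygosity below 0.2 as AA×AA and above 0.8 as AA×aa. Split the others into AA×Aa and Aa×Aa at minor allele frequency 0.37. Count errors by class at matched yield. An overcalling program should show excess minor-allele calls in AA×AA.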